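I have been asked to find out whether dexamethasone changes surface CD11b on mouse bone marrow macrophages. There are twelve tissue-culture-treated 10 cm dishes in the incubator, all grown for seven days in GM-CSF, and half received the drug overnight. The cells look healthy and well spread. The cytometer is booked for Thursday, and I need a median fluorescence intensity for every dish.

Each intensity will come from antibody binding to whatever CD11b survives the harvest, so detachment is part of my measurement. These cells grip tightly, and my instinct is to leave them in Accutase at 37°C. That would lower CD11b staining, probably by proteolysis, and still leave about half attached. Nor can I assume that drug and vehicle groups would lose equal signal.

I will rinse with calcium- and magnesium-free PBS, add 4 mL of room-temperature Accutase, and time ten minutes on the bench. Then I stop, however many cells remain stuck. Loose cells go into cold medium with 10% serum, and I gently scrape the rest into cold PBS. I will pool both, spin at 300 × g for ten minutes, wash, and stain with a viability dye included.

This should preserve CD11b, but the evidence is limited, so I need to check my antibody. Parallel dishes will get EDTA on ice for 15 minutes, then scraping. If Accutase intensity divided by EDTA intensity in matched live gates falls below one beyond replicate variation, I will shorten the digestion or use EDTA.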